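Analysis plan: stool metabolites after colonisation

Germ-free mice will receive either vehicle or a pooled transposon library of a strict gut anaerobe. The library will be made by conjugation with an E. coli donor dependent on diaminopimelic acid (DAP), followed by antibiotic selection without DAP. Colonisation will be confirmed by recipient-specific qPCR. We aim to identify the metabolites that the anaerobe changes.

This inoculum comes from a mating. At least with Bilophila wadsworthia and the donor MFDpir, such libraries can leave E. coli DNA in stool, which our qPCR would miss. We will therefore culture the inoculum and library-group stool aerobically, with and without DAP, alongside a donor control, and identify any colonies. If neither yields E. coli, we will analyse as planned and state the detection limit. Otherwise, we will report a mixed exposure and assign to the anaerobe only those differences that recur with a verified pure inoculum.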